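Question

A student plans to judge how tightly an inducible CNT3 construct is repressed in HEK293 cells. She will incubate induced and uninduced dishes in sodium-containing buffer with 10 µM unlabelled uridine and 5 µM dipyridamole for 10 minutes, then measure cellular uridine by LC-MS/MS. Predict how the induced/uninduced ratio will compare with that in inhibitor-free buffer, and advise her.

Model answer

The design treats what remains inside as a record of what entered, yet it interferes with a route that runs both ways. Wherever departure slows, a standing amount overstates arrival. Thus mice with poorly migrating macrophages can have normal numbers in the inflamed abdomen, possibly because slow exit conceals slow entry.

Dipyridamole blocks the equilibrative transporters ENT1 and ENT2, through which uridine can leave. The instrument also detects endogenous uridine, so retention could lift the uninduced reading without any CNT3 activity. This explanation remains untested, but the control does rise, and she might wrongly blame a leaky promoter.

The ratio should drop from about twenty to about nine, because the induced signal doubles while the control grows nearly fourfold. She should begin with 50 nM nitrobenzylthioinosine (NBMPR), which inhibits ENT1 alone and leaves controls low. She should measure ratios with NBMPR, dipyridamole and neither, and adopt the widest. Each condition needs its own substrate-free blank, since a raised blank would suggest retained endogenous uridine. The choice applies only to this substrate: with gemcitabine, fuller blockade improves the ratio.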